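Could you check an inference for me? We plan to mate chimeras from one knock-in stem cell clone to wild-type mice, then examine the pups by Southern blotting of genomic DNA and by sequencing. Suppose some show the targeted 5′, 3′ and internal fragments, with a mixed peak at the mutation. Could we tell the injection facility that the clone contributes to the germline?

Most people would ask about PCR carryover, but your blots use unamplified DNA.

More interesting is that all your tests inspect one short region, and tests with a common blind spot can agree on a falsehood. Thermal, diffraction and infrared measurements, for instance, can all approve a milled drug formulation that has lost much of its drug. In knock-ins, a tandem duplication longer than the probed fragments can keep a normal copy beside the mutant one while every band looks right.

That misleads only when the conclusion depends on how many normal copies remain. Yours depends on where the pups got the engineered sequence, and with wild-type mates, it must have come from the clone. A duplicated allele would prove that equally well.

So yes, score the pups as planned and report germline transmission. These results would not establish one mutant and one normal copy, but the facility's question needs no further test.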